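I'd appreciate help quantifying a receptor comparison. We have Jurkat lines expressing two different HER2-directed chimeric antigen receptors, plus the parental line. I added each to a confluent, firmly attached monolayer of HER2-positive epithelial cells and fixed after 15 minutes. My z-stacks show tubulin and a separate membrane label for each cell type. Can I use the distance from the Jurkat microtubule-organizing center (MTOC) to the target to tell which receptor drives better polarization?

Yes, the ordinary distance analysis suits this experiment. It becomes unreliable when the target is small enough to be taken inside, as when Jurkat cells engulf 4.5 µm anti-CD3 beads. Closeness can then arise with no synapse at the cell surface. Your targets form an anchored sheet that a Jurkat cell cannot internalize, so your existing stacks will serve.

I would proceed as follows:

1. Hide the sample identities and include every Jurkat cell touching the monolayer in random fields, reaching 70 or more per line.
2. Trace the contact using both membrane channels. Locate the MTOC within the Jurkat outline so that you do not pick the epithelial one.
3. Measure the three-dimensional distance from the MTOC to the contact's center, and verify its position in both side views.
4. Also express its height above the contact as a fraction of cell height, because one receptor may cause more flattening.
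5. Use the parental distribution to define a cutoff, then compare the receptors across independent experiments.

You can read a centered MTOC at the interface as polarization.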